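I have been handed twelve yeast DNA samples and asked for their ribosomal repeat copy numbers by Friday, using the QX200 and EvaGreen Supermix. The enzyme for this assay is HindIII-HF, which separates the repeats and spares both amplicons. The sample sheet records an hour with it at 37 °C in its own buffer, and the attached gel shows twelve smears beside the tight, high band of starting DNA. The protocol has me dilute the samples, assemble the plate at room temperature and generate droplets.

Does bench setup matter here? It would if I were relying on HindIII-HF to cut inside the supermix, where it can leave DNA largely intact at room temperature. Joined repeats would then share droplets and be undercounted. But these samples were already cut in the enzyme's own buffer at 37 °C, and the gel confirms digestion. The enzyme has no work left to do in my plate, so I need no extra incubation or test. I will dilute, set up as written, and calculate copy number from the target-to-reference ratio.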